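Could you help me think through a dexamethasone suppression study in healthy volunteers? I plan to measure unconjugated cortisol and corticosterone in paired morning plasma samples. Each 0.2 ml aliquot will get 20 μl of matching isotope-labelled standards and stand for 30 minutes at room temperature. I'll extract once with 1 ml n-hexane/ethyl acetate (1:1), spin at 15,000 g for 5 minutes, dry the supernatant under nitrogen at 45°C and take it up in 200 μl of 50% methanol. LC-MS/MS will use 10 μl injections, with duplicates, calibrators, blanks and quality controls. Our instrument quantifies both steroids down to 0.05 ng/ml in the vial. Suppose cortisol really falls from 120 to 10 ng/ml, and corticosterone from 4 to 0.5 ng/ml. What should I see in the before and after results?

You start with 0.2 ml of plasma and finish in 200 μl, so the concentration in the vial is simply the plasma concentration multiplied by the fraction recovered. The hardest measurement is suppressed corticosterone, at 0.5 ng/ml, which is ten times your quantification limit.

Could a single extraction leave enough behind to lose that signal? Recovery would have to fall below about 10%. Both steroids are neutral and partition reasonably well into hexane/ethyl acetate, and you are using nearly five volumes of solvent. As a rough estimate, I would expect more than half to be recovered, with cortisol, the more polar of the two, extracting somewhat less well. Even a poor 30% recovery would leave 0.15 ng/ml of corticosterone and 3 ng/ml of cortisol in the suppressed vials, three and sixty times the limit.

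Incomplete recovery will not bias the reported concentrations either. The labelled standards have 30 minutes to equilibrate with the plasma and its binding proteins, and are then lost in the same proportion as the natural steroids. The peak area ratios are preserved in both samples, so one extraction is sufficient.

You should see cortisol fall from about 120 to 10 ng/ml, a drop of about 92%, and corticosterone fall from about 4 to 0.5 ng/ml, a drop of about 88%. All four values should be quantifiable, and cortisol will be below the usual overnight suppression cutoff of 18 ng/ml (50 nmol/l).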